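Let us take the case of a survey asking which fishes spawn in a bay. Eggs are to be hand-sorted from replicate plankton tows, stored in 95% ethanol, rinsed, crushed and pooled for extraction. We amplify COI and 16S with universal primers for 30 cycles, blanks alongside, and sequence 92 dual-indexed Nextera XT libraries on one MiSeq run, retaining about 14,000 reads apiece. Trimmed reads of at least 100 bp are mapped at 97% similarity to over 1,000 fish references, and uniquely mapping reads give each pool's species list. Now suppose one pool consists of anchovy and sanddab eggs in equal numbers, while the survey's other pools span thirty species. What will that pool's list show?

We would expect a list of two names, anchovy and sanddab, each backed by thousands of reads. But we have set no minimum read count, and this pool shares a run with 91 other libraries. Standard Nextera XT indexing reuses each index in several combinations, so one swapped or misassigned index can move a read into another sample. If roughly 0.1% of reads go astray, our pool receives about 14 foreign ones, and even a tenth of that rate could add a name. These are real fish sequences, so they pass the 97% cutoff and map uniquely.

The list will therefore probably show anchovy and sanddab in abundance, plus a few false species with a handful of reads each, mostly those common elsewhere on the run. We should sequence the blanks, use their stray counts to set a detection threshold, and preferably switch to unique dual indexes. With that filtering we should recover the true pair, but the unfiltered list will tend to overstate the pool's richness.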